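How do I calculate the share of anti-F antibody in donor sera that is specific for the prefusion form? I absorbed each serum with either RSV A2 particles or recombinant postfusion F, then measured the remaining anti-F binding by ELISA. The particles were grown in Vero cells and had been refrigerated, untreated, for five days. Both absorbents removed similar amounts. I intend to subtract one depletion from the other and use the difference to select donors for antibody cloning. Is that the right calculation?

Don't select donors yet. Your subtraction assumes that the particles carry prefusion F, but on unfixed A2 it irreversibly refolds, and almost none remains after three refrigerated days. You may have compared two postfusion absorbents.

Check by sandwich ELISA, using a noncompeting capture antibody and a stabilized prefusion standard. For both AM22 (prefusion only) and motavizumab (both forms), multiply the standard concentration at a linear-range absorbance by the sample dilution factor giving that absorbance. Divide the AM22 result by the motavizumab result. A low ratio with a working standard indicates refolding.

Repeat the absorption with new virus. Choose the harvest time by this ratio, starting around 60 hours, scrape and clarify cold without sonication, and absorb that day.

For storage, fix immediately instead. Screen formaldehyde (not formalin percentages) around 0.016–0.18% for 12–24 hours at room temperature, including an untreated control. That range rests on limited evidence, so choose the middle of your own window retaining both ratio and total F. Dialyze into 550 mM sodium chloride, freeze at −80 °C, verify inactivation and recheck before absorbing.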